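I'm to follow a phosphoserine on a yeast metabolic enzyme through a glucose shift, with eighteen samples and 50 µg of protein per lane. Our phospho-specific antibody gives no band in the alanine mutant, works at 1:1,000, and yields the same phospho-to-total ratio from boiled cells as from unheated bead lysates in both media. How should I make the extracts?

Cross-reaction is the obvious worry, but the blank alanine mutant answers it.

I'll be reading a modification only after the protein has been through an extraction, and a preparation can lose that signal while leaving the protein easy to detect. Phosphoserine 97 of Cdc34 behaves this way, for unknown reasons, when cells are heated in SDS, even with phosphatase inhibitors. If my site did too, I'd mistake a phosphorylated enzyme for an unmodified one.

That would require the hot extract to give a lower ratio than unheated bead lysis, though. For this site and antibody, in both my media, the two agree, so there is nothing left to compare.

Hot SDS it is, since it stops phosphatases quickly and suits eighteen samples. I'll heat each pellet in reducing 2% SDS buffer at 95°C for five minutes, load 50 µg, and plot the phospho-to-total ratio against time.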